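Two negative binding assays are easily misread as proof that a protein ignores a sugar. But tethering the sugar hides its attachment point, and competition tests only the site occupied by a reporter. A separate pocket that buries the attachment point escapes both, and shows up when free sugar is measured directly.

Likewise, two video measures of airway cilia, beating rate and active area, can suggest health after a chemical has killed most cells. Both are computed from changing pixels, possibly reflecting loose, moving material. Each pair of tests agrees without being independent.

**Worked case**

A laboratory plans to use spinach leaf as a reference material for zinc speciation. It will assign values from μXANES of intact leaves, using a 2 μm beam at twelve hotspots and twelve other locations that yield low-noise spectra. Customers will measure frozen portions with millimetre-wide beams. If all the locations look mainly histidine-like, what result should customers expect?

Both sets of locations are admitted by signal quality, which ties them together as changing pixels tie the video measures. Dilute tissue, like the separate pocket, can escape both. The customers' beams will include it, so they may well find much less histidine and wrongly blame their instruments. Analogy cannot name the replacement, but bulk spinach can fit as roughly half malate-like and only a quarter histidine-like. The unsampled pool is the probable explanation, with sample preparation a possible contributor.

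Low-noise locations outside hotspots may still be moderately loaded, and their agreement cannot certify the dilute zinc. The laboratory should first compare its hotspots with bulk XANES of matched leaves, kept frozen because fresh grinding can mix zinc with vacuolar acids. It should fit both against the same standards on the same energy scale, and assign the reference values from the bulk measurement.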